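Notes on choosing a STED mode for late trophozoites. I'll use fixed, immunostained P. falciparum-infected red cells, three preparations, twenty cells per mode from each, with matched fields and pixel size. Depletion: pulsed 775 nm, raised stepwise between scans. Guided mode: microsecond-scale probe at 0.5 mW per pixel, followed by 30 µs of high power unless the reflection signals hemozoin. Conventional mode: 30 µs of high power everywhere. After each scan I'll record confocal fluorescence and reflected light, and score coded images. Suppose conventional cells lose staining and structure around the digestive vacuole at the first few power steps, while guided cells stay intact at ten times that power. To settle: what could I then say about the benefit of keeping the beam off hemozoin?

Conventional STED grew up on nearly transparent specimens, and it relies on almost nothing absorbing the intense 775 nm beam. A late trophozoite lacks that property, because hemozoin absorbs in the near infrared and turns the light into heat. I would therefore expect damage to start at the digestive vacuole. Ordinary bleaching would dim the whole scanned field and wouldn't explain local loss of structure.

Could the probe step protect cells simply by letting them cool between pixels? Heat leaves a submicron region in roughly a microsecond, so some cooling will occur. But the crystal reheats just as quickly, approaching its peak temperature early in the next 30 µs exposure. Slower heat buildup would fall only with the duty cycle, by roughly 3 to 15% for a pause of one to five microseconds. That is far too little to explain a tenfold difference.

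I also wonder about accumulated exposure, since I raise the power between successive scans. That could lower the apparent damage thresholds, but the surviving guided cells would have endured more scans, so it would tend to understate their advantage.

I could say that keeping the depletion beam off hemozoin prevents the local destruction and lets these fixed trophozoites tolerate at least about ten times the power that damages them conventionally. That makes higher depletion powers usable in the rest of the cell. The skipped pixels gain no STED resolution, and I would measure the resolution elsewhere before putting a number on that improvement.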